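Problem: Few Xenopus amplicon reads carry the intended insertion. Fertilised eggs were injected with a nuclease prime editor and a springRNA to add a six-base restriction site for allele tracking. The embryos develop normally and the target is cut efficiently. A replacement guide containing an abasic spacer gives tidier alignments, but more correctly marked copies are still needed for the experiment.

Switch to a pegRNA with about 13 nt of homology template between the scaffold and the insert template. In zebrafish embryos, such an arm multiplies exact insertions severalfold, probably by aligning a junction that end joining handles badly. An abasic spacer curbs scaffold copying there without detectably adding exact alleles, so tidier alignments can mislead. Compare guides by dividing exact reads by total reads, with unedited reads included. Because support comes from only a few fish loci, check each design in about ten individually sequenced frog embryos before scaling up.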